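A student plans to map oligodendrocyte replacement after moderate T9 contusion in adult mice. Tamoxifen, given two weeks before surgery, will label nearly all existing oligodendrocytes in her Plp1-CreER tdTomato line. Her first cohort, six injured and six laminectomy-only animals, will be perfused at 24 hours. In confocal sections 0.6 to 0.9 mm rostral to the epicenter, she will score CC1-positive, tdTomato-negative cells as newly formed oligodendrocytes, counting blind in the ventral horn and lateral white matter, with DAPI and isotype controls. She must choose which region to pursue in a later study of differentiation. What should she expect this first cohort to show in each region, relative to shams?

Twenty-four hours is very short for replacement. Progenitors are only beginning to respond, and substantial differentiation takes days to weeks. Shams should have a few CC1-positive, tdTomato-negative cells from incomplete recombination and two weeks of normal oligodendrocyte production, and I expect little true addition after injury.

Could other cells meet her definition anyway? Death of labelled oligodendrocytes shouldn't raise the absolute number of unlabelled ones, although damaged cells might leak some reporter. Blood and nonspecific antibody binding should largely show up in the isotype controls. Those controls cannot, however, reveal real antigen in the wrong cell type.

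That matters because CC1, though raised against APC, recognises Quaking 7, an RNA-binding protein that isn't exclusive to oligodendrocytes. Astrocytes express Quaking and can stain with CC1 when reactive. Mature neurons normally have very little, but I can't assume that holds under acute stress. Less than a millimetre from the epicenter, the ventral horn will contain many injured neurons, and any that switched on the antigen would be tdTomato-negative and scored as new oligodendrocytes. Lateral white matter has astrocytes but almost no neuronal cell bodies, so this error would favour gray matter. Blinding and DAPI wouldn't prevent it. Conversely, progenitors just starting to differentiate may not yet stain with CC1, so a flat white matter count would not predict poor replacement later.

I therefore expect lateral white matter to be near sham levels or slightly above, while the ventral horn may show a marked apparent increase from stressed neurons and perhaps astrocytes. I am confident that a large rise at 24 hours would not represent replacement, and less sure of its size and cellular source. She should require Sox10 in every scored cell and add NeuN with attention to soma size to identify neurons. She shouldn't choose the ventral horn on these counts, and if she must choose now, I would pursue lateral white matter.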